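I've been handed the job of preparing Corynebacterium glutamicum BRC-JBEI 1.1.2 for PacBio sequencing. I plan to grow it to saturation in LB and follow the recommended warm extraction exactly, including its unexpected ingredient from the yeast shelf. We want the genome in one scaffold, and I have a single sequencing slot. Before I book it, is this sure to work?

I have good grounds to rely on it. With this isolate in this medium, Zymolyase in mixed detergents and DTT yields DNA that assembles into one scaffold, even though the cells have no yeast glucan. That can't guarantee any single library, but I don't need to switch to beads and risk shearing.

The uncertain part is why it works. Protease in the enzyme preparation may help, or heat and buffer may do most of the job. Neither possibility changes my plan.

I'll take up the pellet from 25 ml in 2 ml of 2% SDS, 2% Triton X-100, 2% Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A, adding 30 units of Zymolyase 100T. After half an hour at 50°C and three hours at 37°C with occasional mixing, it should be viscous. Then I'll extract with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol.

I expect fragments of roughly 20 kb, although subreads may average just a few kilobases. I'll book the slot and leave the recipe intact.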